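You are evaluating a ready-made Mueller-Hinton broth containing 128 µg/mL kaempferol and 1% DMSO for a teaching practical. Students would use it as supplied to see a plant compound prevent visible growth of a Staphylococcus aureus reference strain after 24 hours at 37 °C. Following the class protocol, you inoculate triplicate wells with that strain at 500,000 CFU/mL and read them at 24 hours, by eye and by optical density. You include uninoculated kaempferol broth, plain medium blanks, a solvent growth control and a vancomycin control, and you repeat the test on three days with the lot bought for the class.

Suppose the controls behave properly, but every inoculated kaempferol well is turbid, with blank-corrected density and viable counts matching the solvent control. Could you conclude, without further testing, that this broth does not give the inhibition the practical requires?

Kaempferol dissolves poorly in water, and at 128 µg/mL with only 1% DMSO it could precipitate and cloud a well in which nothing had grown. It is also yellow, which might affect the optical reading. But the uninoculated kaempferol broth shows me what the compound contributes by itself, and precipitate cannot form colonies. With viable counts matching the solvent control, the turbidity is bacterial growth.

Was the test unfair to the broth? Too heavy an inoculum can overwhelm an inhibitor, but 500,000 CFU/mL is standard for broth susceptibility testing, and vancomycin shows that inhibition was detectable under these conditions. A pipetting slip or stray contaminant might spoil a well or a plate, but hardly all nine wells across three days while the controls behaved.

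I know much less about why the bacteria grew. The dissolved concentration may be well below the label value because kaempferol has settled out, stuck to the plastic or oxidised during incubation. It might also have slowed growth for a few hours, with the cultures catching up once the control reached stationary phase. A single reading at 24 hours would miss that, so I could not claim that kaempferol has no effect on S. aureus.

Yet none of those explanations would rescue the practical. The students will use this lot as supplied, with this strain and protocol, and look for clear wells at 24 hours. Any compound that precipitates or decays in my wells will do so in theirs, and an early delay will be over before they look. A time course or chemical assay might explain the failure, but neither would change what the class sees. Nor is this a borderline result that more replicates might tip, since there is no sign of even partial inhibition at the required time.

So yes, I would conclude with confidence, and without further testing, that this lot does not give the inhibition the practical requires, and I would not use it for that demonstration.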